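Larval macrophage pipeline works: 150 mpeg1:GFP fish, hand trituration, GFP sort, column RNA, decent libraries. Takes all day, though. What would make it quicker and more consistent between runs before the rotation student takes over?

I'd start with the dissociation, because hand trituration is usually both the slowest step and the one that changes most with a new operator. Then sort directly into lysis buffer so that extraction can wait for another day.

- Standardize the digest. Split the larvae into three tubes of 50, each with 1 mL of your current enzyme from single-use aliquots, on a thermomixer at about 28 to 30 °C and 800 rpm. Give ten P1000 strokes every five minutes, and fix the total time after one pilot. If you currently use no enzyme, 0.25% trypsin with EDTA plus about 2 to 4 mg/mL collagenase for 15 to 20 minutes is a reasonable start.
- Keep cleanup short. Quench with cold buffer containing 10% serum, strain at 40 µm, spin at 300 to 400 g for five minutes, and resuspend in cold PBS with 2% serum and DAPI.
- Save a sorter template. Check it against a few nontransgenic siblings each run, and have the instrument ready before the digest finishes.
- Collect a fixed number of cells into 350 µL of your kit's lysis buffer, vortex and freeze at −80 °C. Keep the sorted volume below about a tenth of that to avoid diluting the buffer.
- Batch extractions and libraries, balancing conditions across batches. Screen fish and label tubes the day before.
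- Track the cell mix, since a new digest or operator can shift it and mimic regulation. Other cells express mpeg1 and pass a clean GFP gate, so check old and new libraries for metaphocytes (cldnh, epcam), dendritic-like cells (flt3), NK-like cells (eomesa, gata3) and neutrophils (mpx, lyz). Describe the samples as mpeg1-positive cells, or validate a second reporter such as mfap4 if you need macrophage-specific profiles.

If you have RNA to spare, using fewer fish is another easy saving. For many samples, sorting a few hundred cells directly into a low-input library reaction removes the columns altogether, though I'd only switch between projects. A cold-active protease is worth testing if stress genes such as fosab dominate the variation.

Before handing over, split one clutch between the old and new methods and compare yield, viability, RNA quality and those cell markers. Have the student do one run beside you and one alone on spare fish, logging those numbers and the time to lysis. A short video of a finished digest will help more than any written description.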